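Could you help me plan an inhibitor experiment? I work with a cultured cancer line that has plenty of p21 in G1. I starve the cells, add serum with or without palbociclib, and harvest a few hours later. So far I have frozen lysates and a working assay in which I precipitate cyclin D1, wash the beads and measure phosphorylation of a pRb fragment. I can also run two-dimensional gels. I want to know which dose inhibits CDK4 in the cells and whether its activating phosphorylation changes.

Data from this assay come from whichever complexes the antibody recovers, working after the reversible drug has been washed away. A cyclin D1 antibody recovers both p21-bound and p21-free CDK4. Most is p21-bound in untreated cells, but palbociclib apparently leaves the active kinase p21-free. At an effective dose, expect T172 phosphorylation and activity to persist in cyclin D1 precipitates and fall in p21 precipitates. Neither can stand in for the other.

1. Choose a G1 harvest time from a DNA-labeling time course.
2. Titrate the drug on phospho-pRb, such as T826, divided by total pRb in whole lysates. This measurement decides the dose.
3. Divide each lysate among cyclin D1, cyclin D3 and p21 precipitations. Measure kinase activity, CDK4, cyclin and p21 in each.
4. Run two-dimensional gels, on which T172-phosphorylated CDK4 is the most acidic form. For each precipitate, calculate phosphorylated CDK4 divided by total CDK4, and activity divided by recovered CDK4. Report recovery as well, since ratios hide redistribution.
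5. Read the results together. If cellular phospho-pRb falls while cyclin-associated activity holds, do not raise the dose. A decrease in the p21 precipitate is supportive, although CDK2 or CDK7 inhibition also produces one.
6. Include a culture given roscovitine throughout stimulation. In p21-expressing cells, this should show that you can detect a loss of cyclin-bound T172 phosphorylation.
7. Deplete p21 from treated lysate, then precipitate cyclin D1 from the supernatant. If the active kinase is p21-free, it should remain there.

The evidence for this pattern is qualitative and comes from one colon carcinoma line, and the idea that drug binding hinders p21 association is a hypothesis. Confirm the pattern in your cells, and recheck it if you use another inhibitor, longer exposure, p21-poor cells or overexpressed complexes.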